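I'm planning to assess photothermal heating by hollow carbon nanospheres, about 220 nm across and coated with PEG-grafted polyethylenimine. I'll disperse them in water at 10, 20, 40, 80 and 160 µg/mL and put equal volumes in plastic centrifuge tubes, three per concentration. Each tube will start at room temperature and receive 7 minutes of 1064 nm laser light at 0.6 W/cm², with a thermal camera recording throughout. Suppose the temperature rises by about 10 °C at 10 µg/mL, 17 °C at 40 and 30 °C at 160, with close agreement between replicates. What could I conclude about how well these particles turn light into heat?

I first need to know how much warming happens without particles. Water absorbs roughly 12% of 1064 nm light per centimetre. Seven minutes delivers about 250 J/cm², so a fully illuminated 1 mL sample, 1 cm deep, absorbs around 30 J. That gives about 7 °C without losses, or perhaps 4–6 °C with cooling. Thin plastic probably adds less. Water could therefore supply half of the 10 °C rise, identically in every replicate.

The series points the same way: extrapolating the two lowest quoted concentrations to zero leaves nearly 8 °C, although curvature makes that an overestimate.

I also see saturation. Subtracting a rough 5 °C leaves 5, 12 and 25 °C across a sixteenfold concentration range. Complete absorption could give only about 60 °C in my assumed geometry, and cooling over minutes lowers that, so flattening need not mean poorer conversion.

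I can conclude that the particles add concentration-dependent heating, but the raw rises overstate it, especially in dilute samples, and give no efficiency. I would irradiate water in identical tubes, measure absorbance at 1064 nm allowing for scattering, and record cooling curves. I could then divide background-corrected heat output by the power the particles absorb.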